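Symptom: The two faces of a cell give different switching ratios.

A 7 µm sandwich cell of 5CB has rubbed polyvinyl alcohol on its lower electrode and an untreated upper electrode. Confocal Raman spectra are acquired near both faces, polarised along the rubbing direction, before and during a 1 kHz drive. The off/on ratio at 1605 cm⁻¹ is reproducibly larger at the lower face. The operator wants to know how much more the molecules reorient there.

Likely cause: Much of the difference may come from the optics. Driving the cell changes its refractive index and therefore the position and shape of the focus. The effect depends on depth, so taking a ratio does not remove it. It also repeats faithfully and can mimic the expected effect of surface treatment.

Remedy: Use the liquid crystal's 625 cm⁻¹ band as an internal reference.

1. Confirm that this band stays level when the polarisation is rotated on an aligned, untwisted cell.

2. Read its intensity N and the 1605 cm⁻¹ intensity S from each spectrum.

3. For each face, calculate R = (S_off/N_off)/(S_on/N_on), carrying the noise in N into the uncertainty.

Interpretation: A gap that disappears was optical, while one that remains beyond the uncertainty supports different reorientation. Use field-off S/N to assess starting alignment separately. Agreement between faces does not rule out an anchored layer too thin to resolve.

If the reference was not recorded, acquire a wider spectral range. Until then, state that the ratios cannot show whether the faces reorient differently.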